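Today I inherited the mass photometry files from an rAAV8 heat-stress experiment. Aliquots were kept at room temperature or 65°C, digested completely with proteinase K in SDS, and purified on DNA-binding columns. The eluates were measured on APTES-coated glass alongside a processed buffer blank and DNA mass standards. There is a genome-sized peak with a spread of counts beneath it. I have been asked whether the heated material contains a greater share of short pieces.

Before calling those counts short pieces, I should think about when that reading fails. Intact rAAV8 bouncing on and off bare glass can produce a broad false signal below 2 MDa. Heating changes how well the capsids stick, so the signal differs between treatments, and a blank cannot reproduce it.

That requires capsids in the drop, however. These samples were fully digested and their DNA was purified before measurement, so no capsids remain to bounce. I have no reason to calculate a capsid unbinding fraction or book the ultracentrifuge, and the ordinary analysis applies.

I will convert contrast to mass with the DNA standards and use the processed blank to establish background and a lower cutoff. Next I will fix one window for the genome peak and another for shorter material, keeping both identical across samples. After subtracting blank counts for equal recording times, I will calculate short/(short + genome-sized) and compare the treatments across replicates. I will report this as the share of detected DNA molecules that are short.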